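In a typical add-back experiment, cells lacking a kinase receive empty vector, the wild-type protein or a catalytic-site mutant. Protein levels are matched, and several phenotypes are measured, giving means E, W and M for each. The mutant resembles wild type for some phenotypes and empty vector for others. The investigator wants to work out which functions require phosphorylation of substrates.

Model a phenotype as E + S + f(a), where S is the scaffolding contribution, a is activity relative to wild type, and f(0) = 0. For a structurally intact mutant, the rescue fraction is:

R = (M − E)/(W − E) = [S + f(a)]/[S + f(1)].

Reading R as the scaffolding share requires f(a) = 0. If f saturates early, even a small a gives R near one with no scaffolding. A more demanding phenotype can give R near zero at that same activity.

This would explain why nominally kinase-dead LKB1 K78I, with a reportedly near 0.1, can restore transcription and anti-PD-1 sensitivity yet fail to suppress growth. These thresholds are inferred rather than titrated.

Isolating S therefore requires an allele with a = 0, such as D194A. Verify its inactivity with a substrate assay sensitive below 10%, check localization and binding, and compute R for each phenotype. Rescue by that allele supports kinase independence. For transcription, D194A resembles the knockout, implying that S is small and a little catalysis suffices.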